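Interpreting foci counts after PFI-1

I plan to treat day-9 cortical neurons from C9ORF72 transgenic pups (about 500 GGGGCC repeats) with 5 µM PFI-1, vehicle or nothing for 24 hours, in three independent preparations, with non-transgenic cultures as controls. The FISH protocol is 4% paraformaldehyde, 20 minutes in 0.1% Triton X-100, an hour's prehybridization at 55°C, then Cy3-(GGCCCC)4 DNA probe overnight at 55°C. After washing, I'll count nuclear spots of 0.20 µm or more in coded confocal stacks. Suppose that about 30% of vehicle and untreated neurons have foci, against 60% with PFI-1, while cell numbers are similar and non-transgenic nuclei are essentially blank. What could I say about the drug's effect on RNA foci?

A spot in this assay is a local concentration of probe bound to accessible GGGGCC sequence. Your blank non-transgenic nuclei argue strongly against general stickiness or binding to endogenous nuclear material. They lack the repeat DNA as well as its RNA, though, so it is fair to ask whether the probe could be seeing the transgene itself, perhaps made more accessible by a bromodomain inhibitor.

For that to explain your result, the repeat DNA would have to become available for hybridization in an extra 30% of neurons. Your protocol has no denaturation step, and a long, fixed, entirely GC duplex should stay paired at 55°C, even in ordinary formamide buffers. Transcription could expose short stretches through R-loops, but that is a much less likely source of bright spots than accumulated transcripts. If there were no RNA foci, I would expect mostly blank nuclei, or at most one or two spots at the integration site. Multiple scattered foci would argue further against DNA, and an RNase-treated coverslip would be a simple confirmation.

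The other consideration is that 0.20 µm is near the confocal resolution limit, so detection depends largely on brightness. Some newly positive cells may have had faint foci that grew past the threshold. That would still be an increase in focal repeat RNA, although it would not prove that new foci formed. Selective cell loss cannot reasonably explain the change, since going from 30% to 60% that way would require losing half the neurons.

You could say that 5 µM PFI-1 for 24 hours roughly doubles the proportion of these neurons with detectable nuclear sense-repeat RNA foci, with no evident vehicle effect or cell loss. The counts would not tell you whether transcription, stability or nuclear retention changed, or anything about antisense foci or whether the increase is harmful.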